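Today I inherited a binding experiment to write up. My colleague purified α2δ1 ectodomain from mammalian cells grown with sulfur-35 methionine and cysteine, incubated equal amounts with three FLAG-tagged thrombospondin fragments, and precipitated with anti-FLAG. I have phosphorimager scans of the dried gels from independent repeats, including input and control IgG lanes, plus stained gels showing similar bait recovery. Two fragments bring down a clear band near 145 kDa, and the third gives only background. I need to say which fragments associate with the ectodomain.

The conclusion rests partly on an empty lane, so I should consider whether α2δ1 could be there unseen. That can happen when a Western blot is the readout. An internal antibody may recognize the input and one partner's pool but miss another, perhaps because their sugars differ, which can make a shared receptor association seem specific to NR2A. The mechanism is unsettled, but on such a blot I would want both α2 N-terminal and δ1 antibodies.

These scans, however, record radioactivity from amino acids within the protein itself. The ectodomain may well carry a mixture of glycans, but each form gives a signal regardless of which epitopes are accessible. Anti-FLAG only captures the baits, and the stained gels show that it caught all three. No antibody has to recognize α2δ1, so I can analyze the scans as they are.

1. I will check that the bands lie within the imager's linear range and look down each lane for breakdown products.
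2. I will draw equal boxes around the α2 position in all lanes and subtract local background.
3. I will subtract the matching IgG value from each precipitate.
4. I will scale the precipitate and input signals for the fractions loaded, then calculate percent bound as 100 times the total precipitated signal divided by the total input signal.
5. I will account for any small differences in molar bait recovery and plot each repeat separately.
6. I will call a fragment positive if it consistently exceeds its control.

Provided the numbers agree with the images, I will write that two fragments associate with the ectodomain and that the third shows no detectable association under these binding and washing conditions. That wording allows for a weak interaction lost during the washes. I can start on the figure this afternoon.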